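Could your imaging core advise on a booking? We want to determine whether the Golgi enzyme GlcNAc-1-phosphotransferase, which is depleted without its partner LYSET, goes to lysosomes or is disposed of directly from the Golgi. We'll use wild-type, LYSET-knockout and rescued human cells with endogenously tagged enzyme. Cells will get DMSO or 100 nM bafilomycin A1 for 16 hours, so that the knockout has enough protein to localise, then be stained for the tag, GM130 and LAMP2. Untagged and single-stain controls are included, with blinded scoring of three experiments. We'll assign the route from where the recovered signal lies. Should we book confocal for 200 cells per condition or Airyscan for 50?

Sixteen hours is long beside the traffic being measured. A membrane protein can travel from Golgi to lysosome in an hour or two, while bafilomycin begins dissipating pH gradients within minutes. Since the knockout starts with little enzyme, nearly everything recovered will have been made and sorted in a drug-altered cell.

Would that matter if only degradation stopped? Much less, but the same proton pump acidifies the Golgi and endosomes. Prolonged inhibition can disturb both Golgi retention and onward delivery. Signal beside GM130 could therefore be lysosome-bound enzyme that stalled, while signal with LAMP2 could be enzyme displaced by the drug. Wild-type and rescued cells would reveal general displacement, but their enzyme is held by LYSET, so they cannot show how the unpartnered protein responds.

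How much signal would each route contribute? Extraction from the Golgi for proteasomal destruction should continue in bafilomycin, leaving nothing to stain. If, for illustration, four fifths went that way and one fifth reached lysosomes, the recovered signal could be almost entirely lysosomal. The staining controls and blinding would make that image trustworthy without revealing the missing majority.

Is resolution or cell number limiting? Probably neither. The Golgi ribbon spans several micrometres, and many lysosomes lie well beyond the roughly 250 nanometres that confocal resolves. Airyscan helps in the crowded perinuclear region, and 200 cells tighten each estimate somewhat, but both would record the same treatment bias.

Hold the booking and replace overnight bafilomycin with a pilot of about two to six hours, comparing DMSO, E-64d plus pepstatin A, a proteasome inhibitor, and both treatments together. The lysosomal protease inhibitors leave acidification largely intact. Immunoblot the tag to compare recovery in the knockout with wild-type levels.

Then book confocal at the earliest time giving clear recovery. Predominant rescue by lysosomal inhibitors, with signal inside LAMP2 compartments, would support lysosomal delivery. Predominant proteasomal rescue with Golgi accumulation would support direct disposal. If neither restores enough protein, leave the route unassigned and improve tag detection before imaging.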